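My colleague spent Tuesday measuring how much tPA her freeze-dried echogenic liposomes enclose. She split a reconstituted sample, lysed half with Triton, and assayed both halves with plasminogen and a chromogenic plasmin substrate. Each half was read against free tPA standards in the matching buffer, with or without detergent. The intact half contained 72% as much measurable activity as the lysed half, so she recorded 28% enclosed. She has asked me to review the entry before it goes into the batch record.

Accept the calculation and record 28% of the active tPA as enclosed. The usual formula, 100 × (lysed − intact)/lysed, suits her assay.

That subtraction becomes misleading when tPA is measured directly with a small peptide substrate. Such peptides can reach enzyme within reconstituted echogenic liposomes, so the intact reading already includes some or all of the cargo. How much varies between laboratories, and anyone switching to a direct substrate should check their batch for activity that resists PAI-1 until detergent is added.

Her signal, however, depends on tPA first meeting plasminogen, a large protein from which enclosed enzyme is shielded. The small chromogenic reagent only reports the plasmin produced. Her intact reading therefore represents accessible tPA, and lysis brings the remainder into the assay. Her matched standards also account for the effect of Triton on the reaction.

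No additional inhibitor step is needed for this entry. She should name the assay beside the result and note that the accessible 72% includes both free and exposed surface-bound enzyme.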